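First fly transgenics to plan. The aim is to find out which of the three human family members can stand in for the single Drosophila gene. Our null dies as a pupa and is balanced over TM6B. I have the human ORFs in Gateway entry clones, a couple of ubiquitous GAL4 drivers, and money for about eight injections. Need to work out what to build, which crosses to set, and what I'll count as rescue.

I'd build four UAS constructs, the three human ORFs plus the fly cDNA, and put them all into one attP site so that position effects are matched. The fly construct is essential, because it shows how much rescue your system can deliver.

Recombine into pUASg-HA.attB if your clones lack stop codons and the C terminus tolerates a tag, or pUASg.attB, with a stop codon, for untagged protein. Your null is on the third chromosome, so use a second chromosome site such as attP40 or VK37. I'd spend four injections on tagged versions, which let you compare protein levels, and reserve four for failures or untagged versions of anything that doesn't rescue.

For the crosses:

- Use a double balancer to make UAS/CyO; null/TM6B for each construct, and Act5C-GAL4/CyO; null/TM6B. A third chromosome driver, such as the usual tub-GAL4 or da-GAL4, must first be recombined with the null.
- Cross driver and UAS stocks at 25°C in at least three uncrowded replicates. If possible, use a second allele or deficiency on one side to avoid homozygous background lethals.
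- Include driver-only and UAS-only nulls, the latter to detect leaky rescue. Expressing TM6B siblings will reveal toxicity.

Count eclosed adults lacking Humeral as rescued, and confirm some by PCR. Full rescue makes them one third of the straight-winged progeny, so score at least 200 straight-winged flies per construct. Check that your TM6B carries Tubby, since moving non-Tubby pupae to a fresh vial gives you both an eclosion rate and the stage of death. I'd call eclosion comparable to the fly cDNA full rescue of viability, and lower eclosion or consistently later death partial rescue. Then check fertility and climbing.

Before calling a paralog negative, confirm protein by western, try 18°C and 29°C for lower and higher expression, and test it untagged. Rescue by a tagged protein counts, but a failure needs that retest even if the same fusion works in human cells. A tag can leave enough activity for a protein's own job but too little to cover a relative's. If even the fly cDNA fails with both drivers, switch to the gene's own regulatory sequences or a Trojan GAL4 allele.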